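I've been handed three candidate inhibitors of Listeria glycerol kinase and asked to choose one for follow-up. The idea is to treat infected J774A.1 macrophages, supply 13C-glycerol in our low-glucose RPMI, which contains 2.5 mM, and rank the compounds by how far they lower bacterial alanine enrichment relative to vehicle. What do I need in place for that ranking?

Above all, I need a vehicle control that labels. In this medium it won't: with that much glucose, glycerol label appears in neither host nor bacterial amino acids, despite Listeria's ability to use it. I'd be ranking blanks.

Omitting glucose gives a clear signal. After three days' growth with glucose, every well gets glucose-free RPMI with 20 mM [U-13C3]glycerol, then infection straight away and harvest at six hours. I'll measure host viability for each treatment, so dying cells don't pass for inhibition, and rank the compounds on glycerol use in glucose-deprived macrophages.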